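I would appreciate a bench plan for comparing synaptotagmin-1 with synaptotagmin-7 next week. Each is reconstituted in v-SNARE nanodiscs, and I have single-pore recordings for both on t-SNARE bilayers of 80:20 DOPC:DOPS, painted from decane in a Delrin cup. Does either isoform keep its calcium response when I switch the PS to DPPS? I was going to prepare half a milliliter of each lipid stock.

Make those stocks in pure water. DPPS will not dissolve adequately in a decane painting solution, and DOPS cannot stand in for it because chain packing is your question.

For 0.5 mL at 30 mM, weigh 9.4 mg DOPC with either 2.3 mg DPPS or 2.4 mg DOPS. Repeat your DOPS recordings by the new route so that preparation cannot explain a difference.

For each membrane, pipette a mixture of 5 µL suspension and 1 µL t-SNARE liposomes onto the aperture. Give the cup an hour on its side in a vacuum desiccator. Once dry, mount it and add trans buffer (25 mM HEPES, 10 mM KCl, pH 7.4). The hole will be clogged, so push firmly on the cup's top to open it. Add cis buffer (25 mM HEPES, 100 mM KCl), then reseal by brushing with neat decane. Verify thinning, replace the cis solution, and wait for a quiet trace before adding nanodiscs.

With 0.5 mM free calcium in DPPS, expect roughly tenfold longer synaptotagmin-7 openings and no clear synaptotagmin-1 response. Evidence is limited, so confirm that the same synaptotagmin-1 batch responds in DOPS.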